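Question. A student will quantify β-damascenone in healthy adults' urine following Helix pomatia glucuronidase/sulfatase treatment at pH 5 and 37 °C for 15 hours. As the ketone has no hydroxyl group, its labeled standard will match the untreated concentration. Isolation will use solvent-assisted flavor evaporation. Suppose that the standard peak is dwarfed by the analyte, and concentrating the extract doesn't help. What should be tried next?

Model answer. The expected amount has been argued from a missing functional group. That argument describes the free molecule, but cannot list the substances in a natural sample that might turn into it. Where such substances exist, the forecast runs low.

Damascenone appears to rise about thirtyfold on treatment, although the evidence is thin and its precursors are unidentified. The student may thus have a ratio near 30:1 and be wrongly blaming poor recovery of the standard. Concentration enlarges both peaks together, so it cannot repair the imbalance.

Large increases do not require an obvious conjugation site: methional and dimethyl trisulfide also rise about elevenfold and sixteenfold. Measured release should therefore determine the spike. Repeat with a separate standard for treated urine, calculated as untreated concentration × aliquot volume × 33 and added after incubation. Check the analyte peak for coelution, then use several individual urines to bring the ratio near 1:1, within a calibration of 1:5 to 5:1.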